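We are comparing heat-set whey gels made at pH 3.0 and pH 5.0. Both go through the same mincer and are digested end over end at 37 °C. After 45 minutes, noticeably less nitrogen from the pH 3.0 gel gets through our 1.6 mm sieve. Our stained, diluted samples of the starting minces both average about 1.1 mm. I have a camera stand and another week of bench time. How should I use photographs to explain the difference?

The usual approach is to dilute the particles and tease them apart for a clean picture, but that destroys any clumps the sieve would have caught. Whey mince made at pH 3 is sticky enough to stay aggregated under gentle rotation, whereas its pH 5 counterpart can pass entirely. Your starting images cannot reveal this. The priority is to see the digest before anything disturbs it.

1. Record each fresh mince both undiluted and dispersed. Prepare separate tubes for pictures and sieving at 15, 45, 90 and 120 minutes.
2. Ease the picture tube's contents into a broad dish and shoot at once. Add no water or stain, and do not rinse or brush. Tip the dish to identify pieces that move as a unit.
3. Disable watershed splitting and outline each unit whole. Convert its area with d = 2√(area/π), and find what share of total area belongs to objects above 1.6 mm.
4. Now dilute, separate and reshoot that material. Divide the intact area-weighted median diameter by the dispersed one. Values above one by more than replicate scatter suggest clumps. Run a nonsticky gel to allow for chance overlap.
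5. Pour the partner tube through the sieve and photograph what stays before rinsing. Rinse sparingly and identically, then check whether further rinsing sends more through.
6. Compute percentage passage as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen, weighing aliquots before they evaporate.
7. Follow free amino groups to help distinguish protein breakdown from clump separation. Log pH, because the less acidic gel can raise it and inhibit pepsin.

If the retained lumps fall into fragments finer than the mesh, clumping is the likely explanation. Report it as specific to your mixing method. This explanation rests mainly on visual observations, so try the paired photographs on a few tubes first.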